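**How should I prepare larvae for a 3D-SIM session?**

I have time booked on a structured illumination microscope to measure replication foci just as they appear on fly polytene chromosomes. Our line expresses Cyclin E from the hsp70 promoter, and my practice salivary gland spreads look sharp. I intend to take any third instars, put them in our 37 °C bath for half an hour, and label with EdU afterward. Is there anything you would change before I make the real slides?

**Best answer:** Turn the bath down to 35 °C and keep the half hour. After 37 °C, nuclei start replicating late and out of step, probably because transcription restarts unevenly, so you would measure foci of mixed ages. Take only larvae nearing pupation, whose own S phases are mostly over. Dissect after 70–90 minutes of recovery at room temperature, then label briefly and fix. Support for this temperature is qualitative, so before your session, check for early patterns every ten minutes between 60 and 100 minutes, including unheated controls.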